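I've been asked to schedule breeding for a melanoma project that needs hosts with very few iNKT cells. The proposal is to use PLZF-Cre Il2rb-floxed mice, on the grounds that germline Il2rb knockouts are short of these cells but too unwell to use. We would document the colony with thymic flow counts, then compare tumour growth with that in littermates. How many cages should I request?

This cross won't supply those hosts. PLZF-Cre deletes Il2rb late and incompletely, some CD122 stays on the cells, and thymic iNKT numbers, stages and subsets remain normal. I can't borrow the germline phenotype without knowing when the protein goes.

CD4-Cre is worth trying because it acts earlier. I'd count iNKT cells and stain CD122 at stages 0 to 3, calculating (conditional − background) / (stage-matched littermate − background). I'll request cages for that pilot only, and book the tumour cohort once we have healthy hosts that really are depleted.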